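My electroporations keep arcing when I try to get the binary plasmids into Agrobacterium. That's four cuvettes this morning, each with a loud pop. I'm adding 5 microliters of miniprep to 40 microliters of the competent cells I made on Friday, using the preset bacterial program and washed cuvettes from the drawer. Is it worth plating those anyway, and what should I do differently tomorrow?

Plate them if you still have them, after 2 to 3 hours of recovery at 28°C. Arced samples often give nothing, but you only need one good colony, so try while planning a repeat.

The likeliest cause is salt from 5 microliters of miniprep, followed by underwashed cells and dirty or cracked cuvettes. Tomorrow I would do the following:

- Use 1 microliter of DNA, diluted in water to about 10 to 50 ng, which is plenty for intact plasmid.
- Take new, chilled cuvettes, tap out bubbles and wipe the outside dry.
- Match the preset to the gap, about 1.8 kV for 1 mm or 2.5 kV for 2 mm.

Before adding DNA, pulse 40 microliters of cells alone in a new cuvette. A time constant near 5 ms clears the cells and points to the DNA or old cuvettes. If they arc, wash the thawed cells two or three more times in ice-cold 10% glycerol. If they only arc with DNA, dilute it further or clean it up and elute in water.

If it keeps popping, switch to freeze-thaw, which tolerates salt. Add about 1 microgram of plasmid to the cells, freeze in liquid nitrogen, thaw for 5 minutes at 37°C and recover as above. Allow two to three days for colonies.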